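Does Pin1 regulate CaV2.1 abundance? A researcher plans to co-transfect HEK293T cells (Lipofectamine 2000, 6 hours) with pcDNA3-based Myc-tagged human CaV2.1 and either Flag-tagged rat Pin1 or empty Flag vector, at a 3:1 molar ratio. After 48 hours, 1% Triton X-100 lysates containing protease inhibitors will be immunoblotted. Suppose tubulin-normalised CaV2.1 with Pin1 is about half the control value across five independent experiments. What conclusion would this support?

A reproducible halving with steady tubulin could mislead if the loss arose at a step that tubulin does not report. One such step is expression from the channel plasmid. The Pin1 construct makes a protein whereas the empty vector does not, so it might compete for the cell's expression machinery. However, the empty vector already matches the backbone and promoter load, Pin1 is a small soluble protein, and the stated ratio makes its plasmid the minority component. Competition could contribute, but it would have to halve channel output to explain the result alone, which is the less likely reading here. Chance differences in transfection would not consistently favour the control over five experiments.

The other unseen step is extraction. CaV2.1 is a large membrane protein, and any aggregated channel would be lost if the Triton lysate were cleared, while soluble tubulin stayed unchanged. To account for the result, Pin1 would have to move about half of the otherwise extractable channel into the pellet. Triton at 1% is a standard way to solubilise these channels, both groups are handled alike, and nothing given suggests such a large selective shift. Blotting an SDS-solubilised pellet would check this if needed.

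The result would support the conclusion that Pin1 co-expression lowers the steady-state level of CaV2.1 protein by about half in HEK293T cells, as measured in Triton lysates, consistent with Pin1 being a negative regulator of channel abundance. It would not yet establish faster degradation, direct binding, a requirement for isomerase activity, fewer surface channels or the same role for endogenous Pin1 in neurons. A catalytically inactive Pin1 mutant and a cycloheximide chase would be sensible next steps towards the mechanism.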